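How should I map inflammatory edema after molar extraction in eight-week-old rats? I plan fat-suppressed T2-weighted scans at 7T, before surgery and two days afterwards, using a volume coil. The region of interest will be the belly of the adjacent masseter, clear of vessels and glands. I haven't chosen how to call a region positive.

Best answer. People often worry about fat mimicking edema, but your sequence suppresses it.

Reading brightness as inflammation goes wrong when the tissue is also bright in health. That happens inside young rats' molars, where sound pulp horns look like those beneath moderate caries. There, a bright horn doesn't show early pulpitis, and one looks for wider spread or a dark zone at an exposure.

You are measuring muscle belly, however, which is normally fairly dark on T2 images, so there is no resting bright patch to mistake for disease. Use the ordinary reading. Keep acquisition settings the same at both visits, outline the newly bright muscle on each slice as edema, and report its volume and its signal relative to the opposite side.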